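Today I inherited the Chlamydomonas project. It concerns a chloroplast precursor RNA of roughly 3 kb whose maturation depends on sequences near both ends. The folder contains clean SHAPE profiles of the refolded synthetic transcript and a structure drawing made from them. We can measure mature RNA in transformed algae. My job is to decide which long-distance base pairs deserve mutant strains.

What does this drawing represent? It shows how naked RNA mostly settles in buffer, whereas maturation happens among chloroplast proteins. The helix I need could be open in the probed sample, and with standard settings every reactivity above about 0.36 counts against pairing. Repeating the probing would only describe that sample again, and suboptimal structures would inherit the same bias.

The most useful addition is therefore a prediction that never sees the reactivities. I will sample full-length folds with and without them, leaving pairing distance unlimited. Then I will make three lists, containing shared, SHAPE-only and thermodynamics-only helices, and give strains to the most probable entries on each. A thermodynamics-only entry keeps its place even if the drawing puts one strand in a reactive loop or a neighboring stem.

I have no false-positive rate for that list, so the algae must settle it. Each candidate needs two disruptive mutants and their compensatory combination. With wild-type maturation set to one, I will count even partial rescue if it clearly beats both singles and their product.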